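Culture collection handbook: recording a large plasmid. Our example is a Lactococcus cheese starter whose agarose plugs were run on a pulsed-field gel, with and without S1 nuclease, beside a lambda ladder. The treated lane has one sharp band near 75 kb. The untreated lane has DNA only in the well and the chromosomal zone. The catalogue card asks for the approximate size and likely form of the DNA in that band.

1. Inspect the untreated lane first. When both lanes share a band, a circle released from the well by S1 may be hiding on top of another plasmid, and specific probes are needed. Here there is no untreated band, so that ambiguity is absent.
2. Read the band as circular DNA opened by S1, because it migrated only after treatment.
3. Size it against the ladder, since both are now linear.
4. Record "approximately 75 kb, evidently circular." This makes no claim about number, as similarly sized circles can still overlap.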